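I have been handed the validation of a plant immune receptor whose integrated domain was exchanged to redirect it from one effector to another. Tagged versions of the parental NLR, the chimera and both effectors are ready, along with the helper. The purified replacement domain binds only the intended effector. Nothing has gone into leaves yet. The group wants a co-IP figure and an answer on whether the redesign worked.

My instinct is to expect an empty lane for the earlier effector, but the purified domain cannot predict that. The remainder of the NLR may still bring it down and make a success look like a failure.

So I need one more clone before starting, with the domain removed and the adjoining regions linked. All three receptors will meet both effectors in the first experiment. Any band surviving the removal does not require the domain. My verdict will come from helper-dependent cell death, where the chimera should respond to the intended effector alone.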